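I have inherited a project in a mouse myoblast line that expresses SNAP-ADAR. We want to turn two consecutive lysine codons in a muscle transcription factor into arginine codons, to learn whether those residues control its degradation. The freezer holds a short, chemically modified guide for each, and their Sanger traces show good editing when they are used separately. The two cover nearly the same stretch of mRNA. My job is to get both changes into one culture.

My instinct is to order one guide spanning both codons. But that assumes the first guide to arrive stays put. These guides seem to bind, edit and let go, and resisting nucleases does not make them permanent residents. The edit stays while the site reopens, so a redesign could cost weeks for nothing.

I will put both existing guides into one transfection mix, each at its validated dose. For comparison, I will run each alone and each with a distant, enzyme-recruiting guide that matches the mixture's total dose. Before reverse transcription I will trap leftover guides with complementary DNA, and then I will score each site as G/(A+G) from the peak heights.

If editing falls only with the overlapping partner, I will consider staggering or redesign. If it falls with either partner, enzyme or delivery is probably limiting, and I will titrate the dose. Brief binding is an inference from little evidence, and myoblasts may behave differently, so those controls stay on the plate.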